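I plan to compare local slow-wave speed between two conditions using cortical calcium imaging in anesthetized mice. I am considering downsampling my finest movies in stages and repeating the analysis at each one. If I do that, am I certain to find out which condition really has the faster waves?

No. It will show whether your ranking depends on spacing over the range you test, but true speed will remain unknown.

It is still worth doing, and it costs only reanalysis. Without it, you could report an ordering that reverses at another pixel size, even though both conditions shared a grid and pipeline. Highly planar waves on a coarse grid would not protect you, because coarsening can produce that appearance. The evidence for reversal is limited to one mouse line imaged at 25 Hz, so see what your own data do.

At each stage, rescale the clustering parameters, detect the waves again, and plot both conditions' speed and planarity against spacing. Don't automatically favor the finest result. Coarse pixels may inflate speed by averaging differently oriented gradients, or timing noise may depress it between close pixels; the cause is unsettled.

Even a steady ranking leaves finer structure untested and any dose or strain confound in place. State the spacings over which yours holds, call it scale-dependent if it changes, and collect finer recordings if your central claim rests on local speed.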